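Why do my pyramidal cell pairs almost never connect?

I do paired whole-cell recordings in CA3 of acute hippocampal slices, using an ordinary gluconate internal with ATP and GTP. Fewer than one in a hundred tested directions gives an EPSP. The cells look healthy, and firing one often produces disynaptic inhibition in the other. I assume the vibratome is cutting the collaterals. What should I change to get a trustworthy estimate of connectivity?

Most people would cut thicker slices or change the angle. That will not help if the recording itself silences the synapses. A pipette advancing under positive pressure leaks internal solution, and its ATP and GTP may suppress excitatory transmission before you break in. Disynaptic inhibition can survive this, so it offers no reassurance.

Check the solution before blaming the blade:

1. Alternate slices between your usual internal and one lacking both nucleotides. Match age, temperature, subregion and cell spacing.
2. Collect roughly 500 directions with each, which is what separating 1% from 4% requires. Minimise pressure and repeat approaches, and track rundown.
3. Compute connections divided by tested directions for each solution, then their ratio, allowing for clustering by animal in the intervals.
4. Fill and trace the cells. If silent pairs often have axon-to-dendrite contacts, cutting is a poor explanation, although contacts are not always synapses.

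A severalfold rise without nucleotides points to masking. The spill mechanism is unproven and some preparations connect well under standard patching, so measure the effect in yours.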